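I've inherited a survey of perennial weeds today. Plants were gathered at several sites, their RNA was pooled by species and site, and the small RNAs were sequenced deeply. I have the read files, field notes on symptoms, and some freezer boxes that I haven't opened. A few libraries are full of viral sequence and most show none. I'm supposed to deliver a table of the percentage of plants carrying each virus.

My first instinct is to divide a strong library's signal by its pool size and argue that I'd have seen one infected plant anywhere. But that treats yield per plant as fixed, when it depends on virus abundance and silencing activity. It can differ by orders of magnitude within a species. An empty library could hide a fully infected pool, so I need individual tests.

That makes the freezer my first stop. I need a retained portion of each plant's extract.

Next I'll list candidates from contigs in any library and from earlier local surveys, making sure my database has recently described regional viruses. I'll map every library against the whole list and record contigs, coverage and reads per million, which is mapped reads over total reads times a million. I can flag a virus on any two of a contig, over 200 reads per million and over 60% coverage. Falling short won't mean absence.

Then comes the part I mustn't trim: RT-PCR for every candidate in every pool, blank ones included. I'll check primers against our assemblies so local variants amplify, and run positive and negative controls. I'll sequence products, since host bands can mislead, and re-extract surprising positives in case of contamination.

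Each positive pool then gets tested plant by plant. My table will show positives over plants tested, with binomial intervals. The symptom notes can't substitute for that.

Where the methods disagree, I'll inspect read lengths. Plentiful 21–22-nucleotide reads across the genome support active silencing, but sparse, mixed or mainly 24-nucleotide reads don't exclude infection. Weak silencing in persistent infections is only a possible explanation. I also can't claim replication from RT-PCR, especially for insect-associated viruses.

If no material survives, strong libraries get "at least one infected". Blank ones get "not detected by small RNA sequencing; number infected undetermined", with no zero and no interval.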